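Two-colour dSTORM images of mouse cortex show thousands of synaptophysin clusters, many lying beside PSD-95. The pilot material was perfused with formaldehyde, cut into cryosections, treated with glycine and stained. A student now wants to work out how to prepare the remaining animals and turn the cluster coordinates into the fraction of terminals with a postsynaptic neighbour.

Continue with formaldehyde perfusion, keeping it identical across animals. The justification follows from how two markers come to lie side by side.

For fixation to assemble a false synapse, unrelated structures must be free to meet and stick. Synaptosomes in suspension have that freedom, and formaldehyde clumps them despite cold conditions and glycine. That is why they are better fixed with the crosslinker EGS, collected on positively charged glass and tested for aggregates. Here the terminals were fixed within intact cortex and then sectioned. Each was held by the surrounding tissue, so this source of pairs is absent.

What remains is real apposition and the ordinary chance proximity of crowded tissue. Choose one distance criterion for all animals. If N presynaptic clusters are counted and M have PSD-95 within that distance, the paired fraction is M/N. Estimate the chance level by shifting one channel well beyond a synapse's width, within comparable tissue, and counting again. Report both values for each animal, alongside the normal staining and channel alignment controls.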